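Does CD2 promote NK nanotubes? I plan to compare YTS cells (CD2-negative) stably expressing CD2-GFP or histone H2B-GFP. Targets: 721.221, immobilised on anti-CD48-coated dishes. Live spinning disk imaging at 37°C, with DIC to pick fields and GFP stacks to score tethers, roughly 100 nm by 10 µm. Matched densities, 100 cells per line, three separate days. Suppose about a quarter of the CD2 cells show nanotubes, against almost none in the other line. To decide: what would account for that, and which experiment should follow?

The difference would be expected from where the two labels sit, even if CD2 had no effect on nanotubes. The next experiment should repeat the comparison with the same membrane label in both lines.

CD2-GFP is in the plasma membrane, so it outlines any tether that it enters. H2B-GFP is bound to chromatin and lights only the nucleus. A control cell could have just as many nanotubes and still score zero in the GFP stacks. DIC is only being used to pick fields, and would not detect 100 nm strands reliably enough to rescue the comparison. Matched densities and three repeats would simply reproduce the bias.

The result would therefore show that about a quarter of CD2-GFP cells form visible tethers, while leaving the control frequency unknown.

For the repeat, label both lines with a spectrally separate membrane marker, such as mCherry-CAAX or a far-red membrane dye, and confirm similar brightness. Score only that channel, with identical settings and coded files, keeping GFP hidden because it reveals the line. Count tethers per NK cell that has contacted and then separated from a target, and record contact duration too.

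If the CD2 line still forms more, test dependence on ligand binding with a blocking antibody against CD2 or CD58, beside an isotype control. If the frequencies converge, the original gap came from visibility.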